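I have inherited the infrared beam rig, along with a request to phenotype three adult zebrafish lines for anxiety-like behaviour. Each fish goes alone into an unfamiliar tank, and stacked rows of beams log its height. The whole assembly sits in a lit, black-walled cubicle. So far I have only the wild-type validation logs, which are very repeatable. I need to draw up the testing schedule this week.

A genotype difference in swimming depth can depend on what surrounds the tank. Shelter can hide even extreme bottom-dwelling, while other mutants move to the surface only when enclosed. Counting beam breaks does nothing to change that. Nor do the validation logs reassure me, because wild types can give the same readings whether sheltered or not.

My schedule therefore needs two locations for all three lines and their controls. I will assign half the fish to the cubicle and half to the same tank on a central table, making sure the sensor frame leaves a wide view. Water level, timing and brightness should match.

For each fish, I will calculate time in the upper, middle and lower thirds. I will subtract the wild-type mean from the mutant mean at each location, then estimate the difference between those contrasts. No line gets labelled normal unless both intervals rule out an effect we would care about.

The evidence is narrow and comes mainly from shoals, so I will also check whether covering the home tanks shifts these fish.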